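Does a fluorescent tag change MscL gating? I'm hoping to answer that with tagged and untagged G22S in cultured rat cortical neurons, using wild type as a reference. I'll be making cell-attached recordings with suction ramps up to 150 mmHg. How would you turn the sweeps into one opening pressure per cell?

Most people would average the onset across ramps, but that can hide even the G22S effect. Small, bursting partial responses begin at similar suction in G22S and wild type. Full responses, which are larger, cleaner and close sharply on release, need about 50 mmHg less in G22S. A tag effect might be masked too, though that is unconfirmed.

Keep your later sweeps, since partial responses often lead, if only by anecdote. Sort the waveforms blind to construct, average only full thresholds within each cell, and judge the tag on those.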